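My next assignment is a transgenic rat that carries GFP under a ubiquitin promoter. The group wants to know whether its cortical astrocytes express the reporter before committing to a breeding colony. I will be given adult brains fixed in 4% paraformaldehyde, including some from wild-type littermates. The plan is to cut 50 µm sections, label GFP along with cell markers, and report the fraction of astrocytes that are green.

I could easily take bright neurons as proof of a good stain and write off any dim astrocytes. That goes wrong in CMV-EGFP mouse forebrain fixed with paraformaldehyde and picric acid, where astrocytes stain weakly by the routine method and much more strongly after heating. My species, promoter and fixative differ, so the benefit isn't established for these rats. Still, this is similar aldehyde-fixed tissue, and heating is the place to start.

1. I'll block floating sections for 12 hours at 4°C in 0.1 M phosphate buffer containing 0.4% Triton X-100 and 10% heat-inactivated horse serum.
2. Next comes the step that matters most: 15 minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine.
3. I'll apply rabbit anti-EGFP with mouse anti-GFAP, each at 1:1,000 in blocking buffer, for 12 hours at 4°C. A separate set gets mouse anti-NeuN in place of anti-GFAP.
4. After washing, I'll add fluorescent secondaries at 1:1,000 overnight at 4°C, then wash again and mount.
5. Wild-type sections will go through all of this alongside, heat and co-stain included, and be imaged without changing any settings. They will show me any background from heating or crossover from the GFAP label.

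Since the tissue is new to this treatment, I'll also stain a few neighboring sections unheated to see whether heat makes a difference in rat. I'll reserve others unheated for native fluorescence or markers that can't stand the temperature.

If astrocytes do brighten, that won't tell me they hold as much GFP as neurons, but the group only needs to know which cells are detectably positive. My reported fraction will be the GFAP-positive cells above the wild-type background, divided by all GFAP-positive cells examined, in the heated sections.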